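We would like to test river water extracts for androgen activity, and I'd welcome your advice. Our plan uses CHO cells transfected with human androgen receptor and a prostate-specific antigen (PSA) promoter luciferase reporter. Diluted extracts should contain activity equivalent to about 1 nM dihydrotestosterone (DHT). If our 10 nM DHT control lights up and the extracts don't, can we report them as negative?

You could be calling contaminated water clean. In receptor-transfected COS-7 cells, 10 nM DHT strongly induces the PSA reporter while 1 nM does almost nothing, although it readily activates GRE2-TATA-Luc, a reporter with two hormone response elements. Labs' results are mixed, and whether CHO cells share that threshold is unsettled. Before using any extract, compare both constructs with vehicle and 0.1, 1 and 10 nM DHT. GRE2-TATA-Luc isn't androgen-selective, so include cells lacking androgen receptor when testing samples. Screen with a reporter that clearly detects 1 nM.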